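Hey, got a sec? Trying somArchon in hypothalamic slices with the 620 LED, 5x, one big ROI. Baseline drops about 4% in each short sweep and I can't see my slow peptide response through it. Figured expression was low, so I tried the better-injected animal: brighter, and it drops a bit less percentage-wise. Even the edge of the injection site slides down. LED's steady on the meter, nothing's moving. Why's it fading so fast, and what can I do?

Several percent per sweep is something to plan for with Archon imaged this way, even with decent expression. somArchon is very dim, and its reputation for photostability comes from single cells under a strong red laser and a high numerical aperture objective. With a 620 LED at 5x, one big ROI collects weakly excited somatic signal and a lot of background, so it's probably mostly tissue autofluorescence that's fading. That fits your better animal, where extra stable sensor light would shrink the percentage drop, and the sliding edge, where there's little sensor to bleach.

The cause isn't certain, so run the same sweep on an uninjected slice and compare raw counts after subtracting the camera offset. If it loses about as many counts, that's your answer. If only expressing tissue drops, and it recovers after a few dark minutes, suspect reversible sensor photochemistry, and let the light settle it before each sweep.

What I'd do next depends on what you need:

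- For voltage in individual cells, use a 20x to 40x water immersion objective and a roughly 640 nm laser, with small soma ROIs and local background subtraction. Find the cells using the GFP tag, if your construct has it. Changes in firing will be much easier to trust than a slow baseline shift.
- For which cells the peptide excites, GCaMP suits your LED and 5x approach much better, given blue excitation, although it can miss inhibition and subthreshold effects.
- For a slow shift of a few millivolts, whole-cell current clamp is the most reliable choice. Adding TTX helps establish whether the effect is direct.

If you want one more try with these slices, pre-illuminate until the decline slows, close the field stop around the brightest patch, and take brief exposures every few seconds with the LED off between them. Record several minutes of baseline, subtract vehicle runs with identical timing, and divide by resting fluorescence. Check that the same correction flattens a separate vehicle run. Distrust any slow shift no bigger than what's left, since leftover fading looks just like hyperpolarisation.

Finish with about 20 mM potassium as a positive control, in both injected and uninjected slices because swelling changes the light too. Drift alone doesn't mean the sensor is insensitive, but if that large depolarisation gives no somArchon-specific signal, drift correction won't rescue the peptide response.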